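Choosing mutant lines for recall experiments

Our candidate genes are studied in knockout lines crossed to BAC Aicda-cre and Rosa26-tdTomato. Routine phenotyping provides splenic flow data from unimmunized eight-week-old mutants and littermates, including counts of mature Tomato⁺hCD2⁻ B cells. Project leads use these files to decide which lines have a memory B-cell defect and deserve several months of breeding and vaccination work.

1. Do not rank lines on Tomato counts alone. At this age, most labeled mature cells may be naive cells marked during development, which remain after CD93 exclusion. They can conceal a memory defect, and a change in their labeling can mimic one.
2. Calculate b/f for every mouse, where b is the labeled fraction of transitional T2 cells and f is that of mature non-germinal-center cells. Values approaching one suggest mainly developmental labeling. Experience differs across laboratories, so check every cross.
3. Treat the ratio as rough. It assumes stable labeling and equal survival, and a mutation could disturb either.
4. Base the decision on labeled CD38⁺GL7⁻hCD2⁻ mature cells that are also IgM⁻IgD⁻, because switching provides independent evidence. Count IgM⁺ cells separately, excluding marginal zone cells and requiring CD73, CD80 or PD-L2. Restain if necessary, and record that marker-negative memory is omitted.
5. Before committing to a line, compare the fraction of mutated JH4 intron sequences with unlabeled naive and germinal center controls. This tests whether the counted population is enriched for memory.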